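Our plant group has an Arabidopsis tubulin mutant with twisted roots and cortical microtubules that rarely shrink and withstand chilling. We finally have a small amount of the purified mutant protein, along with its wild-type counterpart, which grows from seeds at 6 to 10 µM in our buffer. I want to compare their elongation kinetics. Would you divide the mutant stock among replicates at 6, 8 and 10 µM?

Hold off on replicates, because such a stabilizing mutant may nucleate throughout the chamber at those concentrations. Scout it unmixed at 10, 6, 4, 3, 2 and 1 µM, then gather several rates wherever seeds lengthen. Should that range miss wild type's entirely, regress speed on concentration for each protein and compare slopes.

Should every concentration fail, run half-mutant, half-wild-type reactions beside pure wild type at 6, 8 and 10 µM total, checking that 5 µM wild type cannot grow alone. Report these as blend rates and repeat them, since the approach rests on slim yeast evidence.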